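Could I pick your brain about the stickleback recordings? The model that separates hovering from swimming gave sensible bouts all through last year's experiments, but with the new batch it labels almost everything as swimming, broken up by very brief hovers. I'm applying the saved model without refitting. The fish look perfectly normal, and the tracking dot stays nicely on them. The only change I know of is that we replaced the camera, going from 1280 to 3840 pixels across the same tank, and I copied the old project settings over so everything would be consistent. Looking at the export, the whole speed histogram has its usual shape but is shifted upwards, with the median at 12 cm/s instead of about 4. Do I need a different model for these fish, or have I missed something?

You've almost certainly copied over the old pixel-to-centimetre calibration. Three times as many pixels across the tank makes every speed three times too high, exactly matching your shift from 4 to 12 cm/s, so hovering gets labelled as swimming.

1. Confirm it by measuring the tank in the software. It should read three times too long.
2. Recalibrate against a known length at swimming depth and re-export. Dividing existing speeds by three also works if the framing is identical.
3. Check other pixel-based settings, such as arena boundaries and jump limits, and confirm the frame rate matches the old recordings.
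4. Reapply the saved model and compare a few bouts with the video.

The median should return to about 4 cm/s, with no need for a new model.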